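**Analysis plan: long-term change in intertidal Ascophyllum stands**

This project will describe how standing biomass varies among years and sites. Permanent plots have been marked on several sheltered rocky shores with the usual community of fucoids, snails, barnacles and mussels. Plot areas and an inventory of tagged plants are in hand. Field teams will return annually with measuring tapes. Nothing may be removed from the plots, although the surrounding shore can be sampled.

**Choice of measurement**

We will use a measurement that remains workable in the year of heaviest mussel settlement. Length times maximum circumference squared generally calibrates best, but mussels caught in the canopy increase its girth. An extra tenth adds about a fifth to estimated mass, so variable settlement could pass for growth and decline. Separating shoots fastened by byssus would break the monitored plants. We will therefore use basal circumference, even if it fits less well.

**Procedure**

1. An individual will comprise all shoots sharing a holdfast. Its length, L, will run from the holdfast to the farthest tip.
2. For individuals longer than 10 cm, we will measure circumference, c, around all shoots 2–3 cm above the holdfast, holding tape height and tension constant. Entangled canopies will stay intact, and fouling will be logged.
3. Individuals of 2–10 cm will have only their length taken. Smaller ones will be counted and their mass ignored.
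4. About 200 individuals outside the plots will be measured by these rules, then harvested, cleaned and weighed for mass, B.
5. We will fit ln(B) = a + b ln(L × c), comparing it with models using L × c² and L alone. Small individuals will have their own regression on ln(L). Slopes will be tested for site differences before pooling.
6. Predicted log masses will be exponentiated and multiplied by exp(s²/2), with s² the residual variance. Their sum divided by plot area will give biomass per square metre.

**Interpretation and checks**

Because individual predictions will be imprecise, conclusions will rest on plot totals. We will remeasure a subset for repeatability and compare totals with nearby harvested quadrats, recognising that differences may reflect location as well as method.

Support for inflation and breakage is limited to field experience. To gauge both locally, we will measure fouled calibration plants at their widest before and after cleaning, and weigh any broken pieces.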